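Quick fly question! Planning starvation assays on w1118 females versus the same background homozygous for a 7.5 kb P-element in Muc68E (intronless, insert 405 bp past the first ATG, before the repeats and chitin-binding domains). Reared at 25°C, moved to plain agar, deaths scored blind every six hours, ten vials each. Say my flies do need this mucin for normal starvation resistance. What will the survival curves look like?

The insertion females should die sooner, giving a curve shifted to the left of w1118. Both curves should start with a plateau near 100% and then fall in a fairly steep S shape, with the mutants dropping earlier and reaching a shorter median survival. As a rough guide, control females often last two to three days on plain agar, depending on age and rearing diet. The size of the gap depends on how much the mucin contributes.

The main thing to consider is whether the insertion really disables the gene, since P-elements in promoters or introns often leave some function. Yours puts 7.5 kb into the coding sequence after only about 135 codons, and the gene has no introns whose normal splicing could remove it. Any truncated product would lack the repeats and chitin-binding domains, so homozygotes should be null or close to it.

With a matched background, ten vials per genotype and blind scoring every six hours, a shift of half a day or so should be readily visible.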